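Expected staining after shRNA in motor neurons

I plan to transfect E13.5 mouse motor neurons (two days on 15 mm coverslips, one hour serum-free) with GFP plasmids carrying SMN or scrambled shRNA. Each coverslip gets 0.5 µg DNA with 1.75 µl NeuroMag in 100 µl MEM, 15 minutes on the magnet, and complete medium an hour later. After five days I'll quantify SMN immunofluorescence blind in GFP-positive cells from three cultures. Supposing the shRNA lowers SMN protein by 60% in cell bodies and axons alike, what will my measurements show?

Magnetofection draws DNA-coated beads onto neurons, which take them up by endocytosis. GFP marks the cells that received the shRNA plasmid, and their background-subtracted immunofluorescence is roughly proportional to SMN content when imaging settings are fixed and unsaturated.

Could the beads damage these sensitive neurons enough to distort that measurement? The dose is small, the exposure brief, and five days allows ample recovery from transient membrane disturbance. Scrambled controls also receive identical treatment, so any remaining bead effect is shared and would not create or conceal a 60% difference in SMN.

You should therefore find that GFP-positive neurons with SMN shRNA have about 40% of the SMN signal of GFP-positive scrambled controls, in both cell bodies and axons. Axonal granules will look fainter, and fewer may be detectable. Untransfected neighbours should stain normally. Individual cells will vary with plasmid uptake, and the dimmer axonal measurements will be noisier, but the means from your three cultures should show a similar reduction in both compartments.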